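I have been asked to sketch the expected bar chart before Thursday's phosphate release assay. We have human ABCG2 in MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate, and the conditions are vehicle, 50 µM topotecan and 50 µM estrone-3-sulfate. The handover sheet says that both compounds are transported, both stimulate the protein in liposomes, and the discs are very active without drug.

A quick sketch would put topotecan too high, whether I drew two raised bars or assumed the pump was already at its limit. I should draw topotecan below vehicle and estrone-3-sulfate above it. Discs speed up the empty cycle enough to overtake the topotecan-loaded one, probably because that bulkier drug delays closure. The smaller substrate still accelerates turnover, so the baseline is no ceiling.

This reversal has narrow support. I will check it by running all three conditions in fresh discs and in liposomes, comparing each drug with its own system's vehicle.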